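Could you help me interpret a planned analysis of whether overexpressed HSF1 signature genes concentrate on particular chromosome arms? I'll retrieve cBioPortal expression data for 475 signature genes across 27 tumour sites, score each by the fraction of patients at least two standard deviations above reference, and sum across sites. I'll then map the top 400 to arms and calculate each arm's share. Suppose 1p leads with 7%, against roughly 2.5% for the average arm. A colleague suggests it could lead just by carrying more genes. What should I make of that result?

The 2.5% average is simply what you get by dividing the genes among about 40 arms. It would be a fair expectation only if all arms carried similar numbers of genes, and they are far from that. For your colleague to be right, 1p would need to hold two to three times the average, and it does: it has roughly 1,100 of about 20,000 protein-coding genes, or 5 to 6%.

Your 7% amounts to 28 of 400 genes. A random draw from the genome would put roughly 22 on 1p, with a standard deviation of four or five. Finding 28 is therefore unremarkable, and 1p would often come first with no expression data involved at all.

The cutoff makes this more serious. Taking 400 of 475 keeps 84% of the signature, so the arm shares must largely reproduce those of the starting list. If 33 signature genes lie on 1p, you would expect about 28 to be retained under a completely random ranking. Your overexpression score has very little room to affect the result.

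To ask the question properly, count how many of the 475 genes lie on each arm and use that as the background. Choose a more selective cutoff in advance, such as the top 50 or 100, and compare observed with expected counts using hypergeometric tests corrected for the number of arms. Alternatively, use all the scores and shuffle them among genes to see whether any arm ranks unusually high. An arm that stands out then would be worth comparing with copy-number data.

As it stands, your colleague's explanation is sufficient. The 1p lead is about what gene content predicts, and it is not evidence that overexpressed HSF1 signature genes concentrate there.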